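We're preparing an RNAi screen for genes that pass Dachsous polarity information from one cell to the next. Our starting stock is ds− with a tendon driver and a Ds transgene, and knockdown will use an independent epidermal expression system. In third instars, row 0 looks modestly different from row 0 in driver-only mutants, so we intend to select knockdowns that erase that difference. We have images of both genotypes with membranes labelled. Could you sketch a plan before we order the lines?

Hold the order until you know that row 0 reports Ds signalling. Rows that far from a tendon can change even in larvae without Fat (Ft), the binding partner of Ds. If yours is that kind of change, the screen would find modifiers of an unexplained side effect.

1. Build the comparison that decides this. Raise your overexpressing ds− stock (A), ds− with driver only (B), ft− with the identical driver and transgene (C), and ft− with driver only (D). Match their backgrounds. B cannot stand in for D, as the mutants differ, most notably in rows 2–4. C and D are worth more to you than a wild-type positive control.

2. Map contacts with your membrane label, allowing for tendon gaps and crooked rows. Normally rows 1, 2, 4 and 5 border a source, while 0 and 6 test onward transmission. Leave out row 3, which has a source on either side.

3. Hide the genotypes and score five or more third instars from each. Per animal and row, subtract backward-pointing from forward-pointing denticles and divide by the full count, sideways ones included. Use the variance to decide how many more animals a modest effect demands.

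4. Compute (A − B) − (C − D) row by row, with confidence intervals based on larvae. Turning toward the tendon gives a negative value in rows 0 and 1, and a positive one in rows 5 and 6. Require both the outer row and its inner neighbour to respond.

5. Verify that C shows no clear repolarisation beside the tendons. In A, see whether row 0 follows row 1 and row 6 follows row 5. Independence argues against transmission.

Screen on row 0 only if it passes these tests. Otherwise, use a clearly responding adjacent row and recast the screen as a search for genes needed to respond to Ds. Evidence on weak relay is thin, and the correction assumes similar side effects in both mutants, so describe a negative result as no detectable propagation.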